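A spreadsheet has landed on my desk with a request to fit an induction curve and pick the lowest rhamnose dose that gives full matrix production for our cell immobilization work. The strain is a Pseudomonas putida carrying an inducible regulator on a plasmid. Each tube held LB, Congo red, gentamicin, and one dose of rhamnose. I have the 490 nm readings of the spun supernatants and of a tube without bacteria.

I cannot trust a dose chosen from these readings. Gentamicin can make Congo red precipitate, which looks identical to binding, so a plateau might only mean that soluble dye ran short. The bacteria-free tube cannot settle this, since cells may shift the precipitation. The effect is known only qualitatively, so I will compare incubated, centrifuged dye medium with and without the antibiotic. Before fitting anything, I will repeat the series using selective overnights resuspended in plain LB, with no gentamicin in any dye-containing tube or control.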